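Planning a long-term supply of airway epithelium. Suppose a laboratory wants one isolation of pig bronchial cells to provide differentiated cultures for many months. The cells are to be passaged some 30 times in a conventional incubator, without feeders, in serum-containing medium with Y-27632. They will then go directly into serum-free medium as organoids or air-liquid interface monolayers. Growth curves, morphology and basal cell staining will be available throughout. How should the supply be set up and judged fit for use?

Approving the cells on their appearance in the flask could pass a stock that cannot sustain differentiation. After about 30 passages at ambient oxygen, these cells can grow normally, express p63 and even form monolayers and organoids. Affected monolayers then disintegrate within about two weeks at air-liquid interface, and the organoids also collapse. The mechanism is unknown, but the defect comes from expansion, and supplying low oxygen or Y-27632 during differentiation does not reverse it.

The decisive step is to expand at 2% O₂ from isolation, at 5% CO₂ and 37 °C, in cFAD with 10 µM Y-27632. Differentiate at ambient oxygen and retain the inhibitor, since monolayers generally develop gaps without it. This yields durable organoids and tight, ciliated sheets, although with less mucin than young cells make. Judge fitness by differentiating cells at the passage to be used.

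Ambient expansion serves well for differentiation around passage 2, but the point where failure begins is not established. Use a tri-gas incubator for a long-term supply or, lacking one, bank early and work at low passage.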